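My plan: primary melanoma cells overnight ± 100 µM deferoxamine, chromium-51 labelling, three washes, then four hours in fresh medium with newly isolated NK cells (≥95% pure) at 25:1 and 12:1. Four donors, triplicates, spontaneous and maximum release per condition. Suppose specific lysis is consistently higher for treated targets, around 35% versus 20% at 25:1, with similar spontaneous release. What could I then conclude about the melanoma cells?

The assay measures chromium released from damaged targets, so the first question is whether anything besides a change in those targets could raise lysis from 20% to 35%.

Deferoxamine might carry over and act on the NK cells. However, three washes at roughly twentyfold or more each would reduce 100 µM to around ten nanomolar or less, even before counting the labelling step. Drug retained inside the targets adds little: several thousand cells occupy roughly ten nanolitres, so complete release of an internal 100 µM into a 200 µl well would give about 5 nM. Cellular effects of deferoxamine generally require micromolar concentrations over many hours. Even considerable intracellular accumulation would leave too little to nearly double killing within four hours.

Treatment might also make the targets leaky or change their chromium uptake. Separate maximum and spontaneous release values account for differences in loading, and similar spontaneous release, provided it is a modest fraction of the maximum, argues against leakage explaining a fifteen-point gap. Treated cells could still die more readily once attacked, but that would be a real form of increased susceptibility.

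The supported conclusion is therefore that overnight deferoxamine makes these melanoma cells more susceptible to lysis by freshly isolated NK cells, by about 1.75-fold at 25:1, with agreement at 12:1 strengthening the case. The four donors show that this holds across effector sources, although it applies only to the melanoma cultures tested. The result does not distinguish better recognition, through lower MHC class I or more activating ligands, from a lower threshold for death. Ligand staining and NK CD107a degranulation would help separate these, while an iron-saturated deferoxamine control would test whether chelation is responsible.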